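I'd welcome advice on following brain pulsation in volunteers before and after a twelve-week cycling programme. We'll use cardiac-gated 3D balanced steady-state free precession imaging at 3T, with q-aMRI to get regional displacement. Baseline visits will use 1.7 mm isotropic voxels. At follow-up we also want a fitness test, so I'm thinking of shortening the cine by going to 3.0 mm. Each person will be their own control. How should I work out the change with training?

A quick subtraction of baseline from follow-up would credit cycling with an increase caused by your scan settings. For brain cines like yours, q-aMRI produces larger displacements at 3.0 mm than in the 1.2 to 1.8 mm range. Using people as their own controls offers no protection, because everyone's voxel size would change between visits. A true fall in pulsation could also be hidden.

Save the 1.7 mm protocol and load it unchanged at both visits. That matters more than anything you do afterwards, since coarse scans stay elevated even when you pad to the baseline matrix and smooth over the same number of millimetres. Nor can you scale them back, as the amount of the elevation has not been established.

Run both visits through one pipeline with fixed settings. For each person and region, subtract baseline from follow-up and describe the result as a change in apparent displacement. Admit only pairs acquired at the same 1.7 mm resolution.

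Keep the full-length cine at week twelve, and find the time for the fitness test elsewhere.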